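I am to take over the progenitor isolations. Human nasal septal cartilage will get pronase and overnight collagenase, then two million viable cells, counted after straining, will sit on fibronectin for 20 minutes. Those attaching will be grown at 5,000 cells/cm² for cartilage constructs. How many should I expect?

Death during the long digest is the obvious worry, but my input already counts only survivors.

I am tempted to equate the number caught with the number of rare cells present. Yet a capture step takes everything able to stick, and if ordinary cells share that ability, they dominate the catch. Fibronectin binding isn't exclusive to progenitors, so budgeting from their 1% frequency could leave me badly short of flasks.

Septal attachment can be about 55%, well above even the articular 10%. I'll expect 1.1 million cells and prepare four T75s, enough for 1.4 million. Laboratories differ, so I'll check by subtracting the cells in supernatant and washes from the input, backed by microscope counts.

Nor will I label the flasks "progenitors". Once cultured, this fraction can match unattached and unsorted cells in stem cell markers and growth, and it has shown no matrix advantage over unsorted cells. With findings on collagens and the unattached cells' multipotency in conflict, I'll keep all three and compare matrix, collagens I and II, and differentiation at the same passage.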